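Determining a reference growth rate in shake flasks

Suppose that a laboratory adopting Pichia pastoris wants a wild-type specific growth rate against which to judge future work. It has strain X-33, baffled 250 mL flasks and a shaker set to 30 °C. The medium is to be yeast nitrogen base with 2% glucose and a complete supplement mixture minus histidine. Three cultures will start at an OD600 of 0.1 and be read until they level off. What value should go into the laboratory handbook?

A growth curve describes one strain in one medium, and a strain that can do without a nutrient may still be slowed by its absence. X-33 is such a strain. It forms colonies without histidine, yet omitting histidine from synthetic complete medium slows its growth. The loss is most marked during the first day and remains over the whole culture. The proposed flasks therefore risk understating its ability, however closely they agree.

Its history offers a possible reason. X-33 was derived from the auxotroph GS115, and its His4 enzyme has glycine at position 557, where the ancestral enzyme has cysteine. This may leave the enzyme partly impaired, although more than 70 other inherited mutations could also play a part.

Proceed as follows.

1. Divide a batch of medium in two, and add histidine to one half.
2. Inoculate replicate flasks of each half with X-33, and a matching set with its ancestor Y-11430, all at the same starting density.
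3. Read the OD often enough to see where lag ends, diluting samples into the photometer's linear range.
4. Fit ln(OD) = a + μt to the exponential points. The slope μ is the specific growth rate. Note the lag as well, because its share of the deficit is not yet known.
5. Examine which strains benefit. If X-33 alone does, the limitation belongs to that stock. If both benefit equally, suspect a general effect of nutrition. If neither does, no histidine limitation is detectable under these conditions.
6. Test whether more histidine helps further. The required amount has not been determined, and supplementation does not guarantee the maximum rate.

Enter the Y-11430 rate in the handbook as the wild type of this lineage, though not of the entire species. List X-33 separately, supplemented unless step 5 shows no benefit, and give the histidine concentration with each entry.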